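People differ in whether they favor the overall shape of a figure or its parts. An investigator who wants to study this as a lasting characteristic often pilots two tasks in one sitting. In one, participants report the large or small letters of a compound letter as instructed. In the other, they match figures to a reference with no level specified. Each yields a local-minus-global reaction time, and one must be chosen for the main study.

Choose matching, even if its split-half correlation is lower. Retest correlation is approximately stability × √(reliability₁ × reliability₂), where stability is the correlation between error-free scores across sessions. Stability differs enough between these tasks to reverse their ranking. Instructed scores are consistent within a sitting, probably because temporary states affect both halves, yet retest at only 0.3-0.4. Matching scores can retest near 0.7, and a low split-half from few trials is too uncertain to cap that, even after correction. Evidence for matching reaction times is thin, so confirm with a second session.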